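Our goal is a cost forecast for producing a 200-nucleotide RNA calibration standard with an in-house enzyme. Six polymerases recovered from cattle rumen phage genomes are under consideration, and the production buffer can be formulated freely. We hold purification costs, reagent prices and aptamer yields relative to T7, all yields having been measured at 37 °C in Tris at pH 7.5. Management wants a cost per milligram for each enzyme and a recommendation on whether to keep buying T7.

Most analysts would begin by dividing reaction cost by the yields already on file. Those yields may be about two to six times too low for any polymerase with an optimum near pH 6.5, inflating its cost by the same factor and possibly reversing the recommendation.

We will therefore remeasure before costing. Every enzyme, T7 included, will be tested at 6.5 in 40 mM MES and at 7.5 in HEPES, with pH checked in the full mixture at 37 °C. Substituting 7.0 could leave most of the increase undetected. Samples will be brought into one neutral dye buffer for reading. Low but detectable producers will be followed from 6 to 9 at intervals of 0.5. We will apply no blanket correction, because acidic preferences are sparsely documented and may be absent here.

Each contender will then make the actual standard at its best pH. Cost per usable milligram will equal reaction and purification cost ÷ (purified milligrams × full-length fraction on a denaturing gel). We will recommend switching only if that figure beats T7 under its own best conditions.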